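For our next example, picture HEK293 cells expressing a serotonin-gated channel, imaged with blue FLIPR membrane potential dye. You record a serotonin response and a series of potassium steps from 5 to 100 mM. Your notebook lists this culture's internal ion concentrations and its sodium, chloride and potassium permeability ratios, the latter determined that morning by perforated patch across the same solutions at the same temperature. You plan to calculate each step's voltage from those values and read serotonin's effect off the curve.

Notice that the permeabilities were measured in these very cells, under matching conditions. Goldman-Hodgkin-Katz calibration gets into trouble when borrowed values overstate the sodium and chloride contributions, squeezing the voltage scale and making responses look too small. Here you know those contributions, so you have no reason to discard them for a potassium-only calculation.

Go ahead as planned. Compute each step's Goldman-Hodgkin-Katz voltage, and fit the natural logarithm of background-subtracted fluorescence over baseline, ln(F/F0), against it. Divide serotonin's ln(F/F0) by that slope, and you have its depolarisation in millivolts.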